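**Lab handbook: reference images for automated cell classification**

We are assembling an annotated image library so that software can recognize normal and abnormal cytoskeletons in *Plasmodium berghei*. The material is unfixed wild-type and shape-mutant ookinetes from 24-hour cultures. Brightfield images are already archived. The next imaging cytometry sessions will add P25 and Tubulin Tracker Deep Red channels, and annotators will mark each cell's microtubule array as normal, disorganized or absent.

These ookinetes are both mature and unfixed, a combination in which Tubulin Tracker gives little or no signal despite roughly 60 subpellicular microtubules. Early zygotes label readily, but this stage appears to exclude the dye. Direct staining could teach the software that normal arrays are absent. Step 3 matters most.

1. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. This enriched PBS serves for treatment, washing and staining.
2. Pass each harvest through a 26-gauge needle to separate clumps. Set aside a portion that skips step 3, because the supporting evidence is slight and not all laboratories see the same effect.
3. **Expose cells to 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, then wash.** Partial permeabilization lets dye in. Process both lines together so that handling cannot mimic a phenotype.
4. Incubate with 1:2000 Tubulin Tracker and Cy3-conjugated anti-P25 for 45 minutes at room temperature to mark microtubules and identify parasites.
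5. Transfer to Dulbecco's PBS without calcium or magnesium, remove aggregates with 40 µm mesh, and acquire.
6. Select by P25, followed by circularity and aspect ratio. Ignore tubulin here so that uptake does not bias selection.
7. Check that treated wild type shows peripheral staining missing from the reserved portion. Log the labeled fraction, since only some cells respond. If too few do, adjust dose and time to the mildest combination that gives signal without distorting cells.
8. Annotate arrays in labeled cells only, and mark dark cells "unlabeled," since they may never have admitted dye. Establish real defects by fixed-cell immunofluorescence or electron microscopy.
9. Train on staining pattern, because intensity mixes polymer content with access. Do not catalog the images as live cells, because survival and movement after treatment are unverified.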